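**Advice for users of our expression vectors**

Turning a tool on can have consequences whatever the tool is aimed at. Fly geneticists meet this with silencing RNAs: expressing one in neurons can activate the energy sensor AMPK even if it matches no gene, possibly by engaging the silencing machinery. Flies expressing nothing are therefore a misleading baseline. The fair comparison is a tool that is running but has no target.

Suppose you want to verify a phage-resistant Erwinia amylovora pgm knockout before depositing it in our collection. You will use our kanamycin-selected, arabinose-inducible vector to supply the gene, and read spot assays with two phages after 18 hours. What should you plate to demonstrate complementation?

This tool also needs activating, and the activation may matter independently of the insert. Adding arabinose is your equivalent of expressing a silencing RNA, so an uninduced baseline could certify a construct that does nothing.

For some phages, the sugar itself abolishes this knockout's resistance. Don't rely on pathway diagrams or bulk polysaccharide measurements, since neither reveals the effect. Please prepare six lawns per phage: wild type, knockout with empty vector and knockout with pgm, each with and without 0.2% arabinose. Spot tenfold dilutions. Report complementation only where the pgm strain is more susceptible than the empty-vector knockout on the same medium. If arabinose makes them equally sensitive, ask us for a non-sugar induction system.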